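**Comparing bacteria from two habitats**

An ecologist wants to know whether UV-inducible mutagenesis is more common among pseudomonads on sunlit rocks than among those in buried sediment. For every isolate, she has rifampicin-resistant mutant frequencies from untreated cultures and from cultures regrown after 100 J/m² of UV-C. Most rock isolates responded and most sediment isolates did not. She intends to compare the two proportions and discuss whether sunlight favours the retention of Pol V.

The comparison depends on the negatives being real. If sediment isolates die more readily under the lamp, their mutants may be lost before plating, and a difference in tolerance will pass for a difference in mutability. Sampling more isolates would only make the misleading contrast look more certain. Nor does sensitivity imply loss of Pol V, since easily killed strains can possess multiple operons for it.

She should first reclassify both collections using exposures of 0, 2, 5, 10, 20 and 100 J/m² under identical suspension conditions. Survival is measured directly after irradiation, and mutant frequency after a night's growth in the dark. Induction at each dose equals the median frequency of independent treated cultures divided by the untreated median, assessed by a rank-based test corrected for multiple comparisons. Few strains underpin these doses, so she should extend them downward wherever the smallest induces best or kills heavily.

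An isolate enters the "not detected" group only if it also fails to respond at low doses that it survives well. She can then compare habitats, although claims about Pol V will still need genetic evidence.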